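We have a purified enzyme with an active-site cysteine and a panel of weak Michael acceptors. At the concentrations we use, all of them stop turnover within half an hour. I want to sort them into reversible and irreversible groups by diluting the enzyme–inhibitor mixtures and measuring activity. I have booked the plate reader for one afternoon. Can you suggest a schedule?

Book the next morning too. Weak acceptors can stop turnover hours before they become permanently attached, so one afternoon could put slow inactivators in your reversible group. Preincubate one set for 1 hour and another for about 12, after checking reagent stability. Dilute each 100-fold into substrate and express its final rate as a fraction of vehicle-treated enzyme held equally long. Assign "reversible over this period" only where that fraction stays substantial and steady. A drop towards zero provisionally indicates slow inactivation, while negligible recovery twice indicates irreversibility on that timescale.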